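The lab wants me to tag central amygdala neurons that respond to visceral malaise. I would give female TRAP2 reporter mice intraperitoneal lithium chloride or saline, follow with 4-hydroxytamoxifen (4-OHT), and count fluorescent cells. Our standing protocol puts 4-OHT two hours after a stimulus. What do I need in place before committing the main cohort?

I need a delay that separates lithium from the act of injecting. In male TRAP1 mice injected in the hind paw, saline alone raises central amygdala labeling at two hours, whereas at five it is near baseline and formalin labeling stays high. My line, sex, site and stimulus all differ, so I'll choose with a small pilot.

I'll set up five groups of a few mice each: saline and lithium at two hours, saline and lithium at five hours, and 4-OHT alone. That last group gives me the baseline, without which I couldn't tell whether saline adds cells. Handling and 4-OHT preparation will be identical throughout, and each mouse will contribute one value.

A delay passes if saline is at baseline and lithium exceeds it. If two hours passes, I'll keep our protocol. If only five hours passes, I'll switch. If saline is high at both, I'll review how we inject or try a longer delay before starting the main cohort.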